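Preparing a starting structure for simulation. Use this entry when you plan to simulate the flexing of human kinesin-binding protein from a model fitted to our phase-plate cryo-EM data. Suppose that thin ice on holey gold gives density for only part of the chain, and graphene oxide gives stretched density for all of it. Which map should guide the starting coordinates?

These maps arise from different particle populations. Graphene oxide holds intact molecules in few orientations, whereas unsupported ice holds mostly partial ones plus an intact minority with complementary views. Neither map alone gives reliable coordinates throughout.

1. Remove the dominant partial classes from the whole unsupported stack, because they mask that minority.
2. Reclassify in 2D with more classes, so that sparse, sharp, complete averages emerge.
3. Pool both sets of intact particles to fill the angular gaps, trying 30–35° tilts if gaps remain.
4. Fit your starting model to the pooled map.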